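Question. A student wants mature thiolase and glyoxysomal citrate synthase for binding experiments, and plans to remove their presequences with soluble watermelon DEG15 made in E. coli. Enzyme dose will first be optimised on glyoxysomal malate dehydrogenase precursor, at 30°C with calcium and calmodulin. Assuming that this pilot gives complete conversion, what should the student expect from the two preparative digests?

Model answer. The pilot uses a stand-in for the real material. Whenever a stand-in is easier to act on, it can succeed by a route unavailable to the real targets, and so overpredicts performance.

The malate dehydrogenase junction is exceptionally easy to cut. Unrelated protease activity, or DEG15's own general activity, gives the mature form. Bacterial DEG15 may thus complete the pilot yet yield neither wanted protein, despite the calcium and calmodulin, wasting both precursor stocks.

The pilot is no evidence of native processing. The student should repeat it on the thiolase and citrate synthase precursors themselves, using 10 µL each of substrate and fresh enzyme for three hours and overnight. Scaling up is justified only if both give discrete mature-sized products absent from buffer-only and inactive-enzyme controls.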